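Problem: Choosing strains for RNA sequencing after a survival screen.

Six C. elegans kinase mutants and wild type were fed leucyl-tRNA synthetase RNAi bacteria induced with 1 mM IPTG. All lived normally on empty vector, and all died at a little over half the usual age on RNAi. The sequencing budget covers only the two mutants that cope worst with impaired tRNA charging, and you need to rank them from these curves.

Cause: A protective pathway can cushion partial loss of an essential enzyme, but probably cannot rescue severe loss. Strains with and without protection then die together, so this ranking may be mostly noise.

Remedy: Repeat the screen with weaker knockdown before sequencing.

1. Pilot wild type on cultures induced with 0.1, 0.25 and 1 mM IPTG, feeding from late L4. Fix bacterial density and induction time. Start with plate IPTG matched to the culture, since 1 mM plates could restore strong knockdown.
2. Select a dose that shortens wild-type life by roughly 15–20%. This target rests on limited evidence, so carry a second dose forward too.
3. Run every strain on RNAi and identically induced empty vector, confirming similar knockdown by qRT-PCR.
4. Test each treated mutant against treated wild type by log-rank, and rank by fractional loss: 1 − (mean lifespan on RNAi / mean lifespan on vector).

Sequence the mutants whose losses most clearly exceed wild type's. If all still die early together, reduce induction again. If none responds, increase it.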